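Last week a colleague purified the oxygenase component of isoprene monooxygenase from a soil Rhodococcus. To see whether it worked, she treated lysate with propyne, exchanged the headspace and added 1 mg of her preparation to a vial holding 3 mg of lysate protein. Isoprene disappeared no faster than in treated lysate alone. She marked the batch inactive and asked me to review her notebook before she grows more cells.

This vial cannot show that the batch is inactive. It held about 0.33 mg of oxygenase per mg of lysate protein, and even 0.25 can hide activity, probably because surplus oxygenase ties up scarce partner proteins. She should centre a series on 0.1 mg per mg, adding 0.075, 0.15, 0.3 and 0.6 mg to vials that each contain 3 mg of lysate protein. That ratio has little evidence behind it, so the whole series matters. Adding the top dose to mock-treated lysate will reveal whether her preparation suppresses a working system.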